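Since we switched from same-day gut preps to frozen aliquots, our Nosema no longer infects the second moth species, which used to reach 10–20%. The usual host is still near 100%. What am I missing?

Most likely freezing has killed much of your inoculum, and the usual host is hiding the loss. If it gets far more spores than it needs, it can stay near 100% after a tenfold or greater drop in viability, while a marginal host falls to zero. Counts won't warn you, because dead spores can look normal.

To check, split one fresh gut prep, freeze half overnight, and feed each half to both species at matched counts, alongside an old aliquot. Include tenfold dilutions in the usual host to measure the loss. Use about 50 larvae of the second species per treatment, all the same early instar, since small groups can miss 10% infection by chance.

If freezing is responsible, go back to same-day preps for that species, keeping frozen stock to infect donor larvae. If you need frozen inoculum, try single-use aliquots in 25–50% glycerol at −80°C or in liquid nitrogen, and raise the dose to match the measured loss. Clean spores in water at 4°C are another option, though cold tolerance varies among Nosema species.

If you also began washing or purifying the spores, compare crude and cleaned fresh material, since processing can cost infectivity too. If even fresh crude prep fails, check whether the larval age, diet or source colony has changed.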